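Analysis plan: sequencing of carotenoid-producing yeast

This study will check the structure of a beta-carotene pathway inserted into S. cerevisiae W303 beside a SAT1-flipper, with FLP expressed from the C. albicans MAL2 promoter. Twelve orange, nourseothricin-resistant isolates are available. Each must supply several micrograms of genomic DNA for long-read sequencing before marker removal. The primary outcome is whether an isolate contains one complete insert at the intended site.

Sequencing reads reflect whichever cells grew before extraction. With this cassette, nourseothricin broth may yield too few cells, while unselected broth may accumulate cells that have excised it. We will therefore scrape biomass from multiple patches grown for one to two days at 28–30 °C on YPD agar with 10 or 75 µg/mL nourseothricin, at a dose that inhibits the parent. No isolate will be excluded for weak liquid growth. Because the evidence is qualitative and patch yields are uncertain, we will first check one extraction for quantity and, by flanking PCR, for excision.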